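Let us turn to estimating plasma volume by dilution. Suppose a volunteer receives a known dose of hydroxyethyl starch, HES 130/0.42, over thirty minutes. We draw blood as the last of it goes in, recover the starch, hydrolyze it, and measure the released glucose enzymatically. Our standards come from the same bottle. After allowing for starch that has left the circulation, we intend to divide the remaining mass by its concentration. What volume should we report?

Notice those thirty minutes. We call this sample time zero, but the body has been cleaving and clearing starch since the first drop. What survives carries more hydroxyethyl groups per glucose unit, and our enzyme detects only units without them. Concentration comes out low, so volume comes out high.

By how much? In pigs, most of the rise in substitution precedes that first draw, and a total-glucose assay runs about 15–30% above the enzymatic one for the next four hours. Such a gap would inflate our volume by the same percentage. Human timing and size may differ, so we must check.

Digest the plasma in hot alkali, precipitate with ethanol, hydrolyze in acid and neutralize, treating the standards alike. Now split each hydrolysate. The enzyme gives unsubstituted glucose, U, and o-toluidine gives total glucose, T. Compare substitution, 1 − U/T, between bottle and blood. To establish that the assays agree on unchanged starch, spike ice-cold blank plasma and process it at once. Then put the o-toluidine HES concentration in your denominator.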